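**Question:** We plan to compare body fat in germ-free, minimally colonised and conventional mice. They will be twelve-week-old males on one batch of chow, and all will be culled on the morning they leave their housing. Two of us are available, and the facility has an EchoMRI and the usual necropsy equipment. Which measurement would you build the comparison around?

**Best answer:** Most people would worry about contamination outside the isolator, but a same-morning cull leaves no time for that to change fat stores appreciably.

I'd look at how your groups differ in material other than fat. When a readout lumps such material in with its target, the target seems more plentiful. Bacterial polysaccharide assays suffer from this: they count dye lost from solution as bound, even when an antibiotic has precipitated it.

Your extra material is in the caecum, which weighs roughly 3, 1.5 and 0.5 g in your three groups. EchoMRI reads germ-free caecal contents partly as fat, by an amount that varies between animals, so you could miss real leanness.

Build the comparison around dissected depots. Deducting the caecum from body weight won't mend the scan, and rescanning without it inflates conventional readings. One of you should weigh each mouse and take out and weigh its caecum. The other, seeing only coded carcasses, should dissect interscapular brown, inguinal and visceral fat to agreed boundaries. Report each in grams, as an index of adiposity.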